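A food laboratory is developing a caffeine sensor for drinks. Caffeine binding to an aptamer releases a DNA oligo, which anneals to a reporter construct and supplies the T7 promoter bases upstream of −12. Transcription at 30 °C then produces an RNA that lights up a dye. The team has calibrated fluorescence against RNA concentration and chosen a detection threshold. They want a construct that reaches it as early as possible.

Let each unit of RNA give fluorescence b, and let active DNA at concentration D produce RNA at rate kD. Before saturation, the background-corrected signal is F = bkD × (t − lag). A threshold H is therefore reached at:

t = lag + H / (bkD).

Caffeine controls D, but k depends on which strand the released oligo completes, something base pairing alone would never predict. A template nick at −12 leaves k near the intact value. With a non-template nick, expect about half that value, and hence twice the wait after the lag.

To minimize t, synthesize the docking arm, promoter and reporter as a single non-template strand. Anneal a template whose 3′ end sits at −12, and design the released oligo to bind the arm and finish that template strand.

The twofold figure is only a starting estimate for a new sensor. Verify it by giving each layout at least equimolar activator and comparing early slopes, with the same reporter and enzyme batch. Include intact and activator-free controls.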